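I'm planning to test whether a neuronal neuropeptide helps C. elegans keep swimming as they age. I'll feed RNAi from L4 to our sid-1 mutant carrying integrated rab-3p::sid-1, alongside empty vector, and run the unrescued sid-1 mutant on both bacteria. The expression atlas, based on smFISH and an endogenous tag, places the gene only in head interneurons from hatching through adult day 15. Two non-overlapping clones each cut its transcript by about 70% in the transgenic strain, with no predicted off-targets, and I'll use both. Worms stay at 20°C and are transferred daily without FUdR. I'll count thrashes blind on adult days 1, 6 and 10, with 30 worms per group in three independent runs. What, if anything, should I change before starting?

Your worms begin RNAi at L4 and are scored roughly one, six and ten days later, so first consider how quickly the peptide can disappear. The transcript should fall over a day or two, while peptide already packed in vesicles may last somewhat longer. Day 1 may therefore show little effect, but by days 6 and 10 turnover should have had ample time. That suits a question about ageing, with day 1 serving as a near baseline.

Could silencing fade in the meantime? Older worms eat less, but they receive fresh bacteria daily, the silencing signal is amplified within cells, and neurons do not dilute it by dividing. I would expect it to hold reasonably well. The remaining 30% of transcript might sustain function, which limits what a negative result means, but a 70% reduction is a fair test.

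Next, ask where the knockdown happens. Neurons normally respond poorly to feeding RNAi, but your transgene addresses that, and you have measured the reduction in this strain. Leakage into other tissues would matter if the gene were expressed there, yet two methods place it only in head interneurons throughout your window. The unrescued mutant will reveal bacterial effects that do not need SID-1, and two separate clones make a shared off-target improbable.

The transgene might itself alter swimming, but the empty-vector comparison within that strain accounts for this. Progeny need about three days to mature at 20°C, so daily transfers easily outrun them without FUdR.

Finally, consider noise. If old worms vary by about 30% of the mean, ninety per group gives a standard error near 3%, before variation between runs. A decline of around a fifth should be visible, although a subtle one may not be.

I would start as planned, and read a deficit that grows with age, with both clones and only in the rescued strain, as support for your idea. I am fairly confident the design is sound, whichever way the biology falls.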